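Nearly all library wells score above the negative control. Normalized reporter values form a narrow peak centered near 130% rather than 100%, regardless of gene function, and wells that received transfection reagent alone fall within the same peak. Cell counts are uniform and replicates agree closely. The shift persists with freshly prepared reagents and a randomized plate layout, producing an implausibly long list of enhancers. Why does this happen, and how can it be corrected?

Your negative control is most likely suppressing the reporter. The library and reagent-only wells agree, so the control is the outlier: if it reads about 77% of the true baseline, dividing by it puts every neutral well at 130%. With a nontargeting siRNA, the usual cause is off-target silencing of the reporter or one of its regulators, which would survive fresh reagents and randomization.

You can probably correct this without repeating the screen. Normalize the raw values to the median of the library wells on each plate, then calculate robust z-scores using the scaled median absolute deviation. Start with a cutoff of 3 in either direction and require agreement between replicates. This assumes most genes have no effect, which your narrow peak and mock wells support.

To confirm the cause, run one plate with reagent alone, untreated cells, three or four unrelated negative controls and a dilution series of the current control. Suppression that is dose dependent and unique to that control settles it. Replace it with two that match the mock wells, and use those for follow-up plates, where enrichment for hits makes the median unsuitable.

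Look again at the low tail, too. Wells near 100% on the old scale are about 23% below baseline and may be real hits that you overlooked.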